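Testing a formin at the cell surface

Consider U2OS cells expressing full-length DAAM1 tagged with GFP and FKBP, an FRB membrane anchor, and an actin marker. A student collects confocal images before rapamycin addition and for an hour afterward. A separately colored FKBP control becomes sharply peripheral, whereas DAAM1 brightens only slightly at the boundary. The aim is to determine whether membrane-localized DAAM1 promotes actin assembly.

A protein retained by actin must be released before it can be relocated. Otherwise, poor delivery is easily mistaken for inactivity. Apply 1 µM rapamycin and 500 nM latrunculin A together for about 15–20 minutes, until frequent imaging shows actin nodes and peripheral DAAM1. Remove the latrunculin with three rapid changes of warm medium containing 1 µM rapamycin, and record regrowth immediately. Actin should return preferentially at the edge, compared with a control lacking rapamycin. Because these timings have limited support, let the appearance of the cells decide when to wash.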